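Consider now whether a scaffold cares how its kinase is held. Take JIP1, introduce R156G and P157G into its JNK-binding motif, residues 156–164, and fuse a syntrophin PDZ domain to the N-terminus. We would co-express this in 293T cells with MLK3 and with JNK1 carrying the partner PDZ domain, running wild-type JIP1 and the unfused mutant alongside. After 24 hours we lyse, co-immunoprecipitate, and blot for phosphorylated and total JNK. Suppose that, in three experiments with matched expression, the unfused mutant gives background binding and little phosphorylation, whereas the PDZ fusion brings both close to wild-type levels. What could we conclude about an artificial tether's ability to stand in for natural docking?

The comparison that matters is between the unfused mutant and its PDZ fusion, because they share the same damaged motif and differ in the tether. With expression matched, recovery of both binding and phosphorylation points to that added contact.

I would consider whether the seven remaining motif residues still help. Tethering raises the local JNK concentration, so a contact too weak to survive immunoprecipitation could contribute within the complex. To overturn your reading, though, that remnant would have to supply an essential positioning or activating function. The substitutions remove key docking contacts, and the mutant supports little phosphorylation even when overexpressed, so there is no sign of such a function. Serious hindrance is also unlikely given the nearly complete rescue. Deleting the motif would be needed only to claim that none of its residues contributes at all.

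The PDZ domain on JNK1 might also alter its activation, but that kinase is present in every condition and is poorly phosphorylated with the unfused mutant. The same control shows that overexpressed MLK3 has not simply driven the pathway to its ceiling without scaffold recruitment.

You could conclude that an artificial PDZ tether can functionally replace the natural docking interaction, recruiting JNK1 and supporting its MLK3-driven phosphorylation at close to wild-type levels. Because the tether has a different interface and attachment point, JIP1 evidently tolerates considerable variation in how the kinase is held. That conclusion applies to phosphorylation at 24 hours in this overexpression system, and leaves open whether kinetics and downstream responses also match.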